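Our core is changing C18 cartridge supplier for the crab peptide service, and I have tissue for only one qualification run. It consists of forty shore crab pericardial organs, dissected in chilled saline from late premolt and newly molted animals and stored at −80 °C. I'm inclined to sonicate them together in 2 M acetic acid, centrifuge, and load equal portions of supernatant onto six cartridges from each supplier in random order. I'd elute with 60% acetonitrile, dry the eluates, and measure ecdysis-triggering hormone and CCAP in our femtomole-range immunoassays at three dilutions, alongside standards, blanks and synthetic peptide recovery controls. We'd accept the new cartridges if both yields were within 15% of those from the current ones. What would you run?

Pooling is the right use of this tissue. Peptide stores may differ considerably between late premolt and newly molted crabs, especially after release at ecdysis, but every cartridge receives the same mixture, so that variation cannot masquerade as a supplier difference. Cold dissection, frozen storage and 2 M acetic acid should limit proteolysis, and any losses before splitting affect both groups equally.

The more serious question is whether there will be enough to measure. Each cartridge receives a little over three organs' worth of extract. Pericardial organs are a major CCAP store, so that should be ample even after partial depletion. I am less sure of the ecdysis-triggering hormone content, but its origin in peripheral Inka cells in insects is no reason to assume it is absent from crab neurosecretory tissue, and femtomole sensitivity leaves useful room. Your standards and blanks will show whether it is quantifiable, while the synthetic controls will distinguish poor recovery from scarce native peptide. Two readings near the blank would not count as agreement.

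Overloading is unlikely with so little tissue, and 60% acetonitrile should elute both peptides from ordinary C18. If the new sorbent holds them more tightly, that is a difference you want to detect. Cartridge leachables or coeluting material could distort antibody binding, but drying removes the acid and solvent, and the blanks and three dilutions should expose most remaining interference. Six cartridges per supplier should give a reasonable basis for a 15% limit at ordinary assay precision, with randomisation protecting against handling drift.

I would run it as you propose, and accept the new cartridges if both peptides are in range, dilute in parallel with their standards, and give yields within 15% of those from your current supplier.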